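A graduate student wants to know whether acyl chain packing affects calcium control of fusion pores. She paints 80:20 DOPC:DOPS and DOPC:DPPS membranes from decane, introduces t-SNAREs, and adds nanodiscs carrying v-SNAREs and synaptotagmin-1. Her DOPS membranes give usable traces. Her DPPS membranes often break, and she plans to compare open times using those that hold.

**1. How do recordings like hers arise?**

Painting delivers dissolved lipid, and DPPS dissolves poorly in decane. Films therefore fail, and the survivors may hold less DPPS than she weighed out, by an unknown amount.

**2. What should she do instead?**

She should supply the lipids from water, since settling for DOPS removes the packing under study. For each composition, she mixes 5 µL of 30 mM aqueous lipid with 1 µL of t-SNARE liposomes and vacuum-dries the droplet over the horizontal aperture for 60 minutes. She mounts the cup, fills it with buffer and presses on its top to clear the plug. She then fills the cis chamber and reseals the hole with a brush dipped in plain decane. After exchanging the cis buffer, she confirms thinning and a quiet baseline before adding nanodiscs.

**3. Does a tight seal show that DPPS is present?**

It does not, so she needs a functional check, which remains indirect evidence. With synaptotagmin-1, 0.5 mM free calcium should stabilize pores in DOPS but not DPPS. Synaptotagmin-7 should still respond in DPPS.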